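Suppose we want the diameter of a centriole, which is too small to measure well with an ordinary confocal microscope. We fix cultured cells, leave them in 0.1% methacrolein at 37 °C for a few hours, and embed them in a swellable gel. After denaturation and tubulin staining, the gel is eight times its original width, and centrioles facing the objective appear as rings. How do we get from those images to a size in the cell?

An experienced microscopist would stop at the words "a few hours". Other anchoring reagents are used for that long, but methacrolein works best within about 7–10 minutes. Beyond that, probably through overfixation, dense structures swell less than the gel around them. Twenty minutes costs roughly 15% of the ring diameter, and three hours costs about a third. Your centriole has then grown about fivefold, so dividing by eight makes it around 40% too small.

We therefore prepare new cells. Keep the concentration and temperature, anchor for 7–10 minutes before gelation, remove the solution immediately, and give two or three five-minute PBS washes. Then embed, denature, stain, and expand.

Next, measure about twenty end-on control centrioles at the same level along the barrel. Divide their mean diameter by an independently known native diameter for that marker. This is the local expansion, and it should equal the gel's. If it does not, try 3, 7, 10, and 20 minutes, then tune denaturation. The evidence for this window is narrow, so make that check in your own cells.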